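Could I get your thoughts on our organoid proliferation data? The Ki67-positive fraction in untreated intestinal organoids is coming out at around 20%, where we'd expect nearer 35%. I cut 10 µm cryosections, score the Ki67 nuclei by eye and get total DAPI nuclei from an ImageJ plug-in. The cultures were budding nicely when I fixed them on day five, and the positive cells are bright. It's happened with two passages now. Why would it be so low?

I'd suspect the DAPI total first. You count positives by eye and totals by software, so any plug-in overcount lowers the fraction, and about 1.75 detections per nucleus would turn 35% into 20%. Good budding and bright staining argue against poor growth or failed labelling.

I'd check these in order:

1. The plug-in may be splitting nuclei or counting debris. Elongated nuclei often get multiple hits, and dead cells in the lumen stain brightly. Hand count DAPI in five to ten sections you've already scored and inspect the detection overlay. If the fraction recovers, mask the lumen and increase the nuclear size or minimum spacing, then validate on fresh images. If your plug-in is ITCN and has no threshold field, it may be accepting faint peaks as nuclei, so try the UC Santa Barbara version and tune its threshold against your hand counts.

2. Your scoring may miss dim positives. Ki67 varies through the cell cycle and can be faint in G1 and early S phase. If the totals agree, rescore with a fixed cutoff based on differentiated cells in the same section.

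3. Your sections may underrepresent the buds, where proliferation is concentrated. Score buds and bodies separately, and sample at regular intervals through the block.

If the plug-in won't cooperate, count both channels by hand in the same regions, aiming for 500 to 1,000 nuclei across at least ten organoids per culture. Should 20% survive all this, compare days three and five with a one-hour EdU pulse, at the same interval after feeding, since older organoids contain more differentiated cells.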